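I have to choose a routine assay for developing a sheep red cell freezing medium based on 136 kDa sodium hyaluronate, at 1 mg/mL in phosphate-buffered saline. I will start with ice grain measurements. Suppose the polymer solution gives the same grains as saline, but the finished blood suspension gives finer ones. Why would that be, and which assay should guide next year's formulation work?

That pattern is real for your formulation. With about 8% sheep red cells, hyaluronate gives grains roughly 40% smaller than buffer does, although neither component has an obvious effect alone. A routine assay on polymer solutions would miss this.

The reason is unsettled. The negatively charged cells may push the negatively charged polymer toward the ice. Another idea, so far untested, is that proteins from burst cells act with it.

Before committing, prepare saline, polymer in saline, cells in saline, and polymer plus cells, at your working dose and cell density. Make at least three independent replicates of each. Flash-freeze droplets, hold them at −8 °C for 20 minutes, and average the ten largest grains per field. Compare the two cell groups with each other, then the two cell-free groups. Believe a negative only if a known inhibitor works in both backgrounds.

Measure survival separately, since finer ice does not establish better protection. If inhibition is equal in both pairs, adopt the cell-free assay. If it appears only or mainly with cells, put cells in next year's assays.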